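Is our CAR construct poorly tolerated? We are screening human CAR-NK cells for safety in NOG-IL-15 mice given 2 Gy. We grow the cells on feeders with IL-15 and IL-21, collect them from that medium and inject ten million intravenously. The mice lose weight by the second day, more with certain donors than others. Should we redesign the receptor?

Blaming the receptor would be premature. Even unmodified NK cells taken straight from cytokines can cause this, and 2 Gy is probably too much for your strain. Wash the cells and culture them without any cytokines, including IL-15, for the final two days, or up to four if needed and viability holds. Engraftment should be preserved. Give 0.9 Gy four days before transfer. Evidence is thin, especially for CAR cells, and labs report mixed results, so pilot each donor with daily weights, including rested unmodified cells and irradiation-only controls.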